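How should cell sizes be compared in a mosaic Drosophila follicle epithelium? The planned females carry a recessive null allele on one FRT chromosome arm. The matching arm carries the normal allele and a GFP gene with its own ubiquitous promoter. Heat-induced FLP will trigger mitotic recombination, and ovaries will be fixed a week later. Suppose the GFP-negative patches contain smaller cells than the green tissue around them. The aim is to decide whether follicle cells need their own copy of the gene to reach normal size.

The analysis follows from how a cell acquires its color.

Every cell starts with one mutant arm and one arm carrying both GFP and the normal allele. After replication, FLP exchanges chromatids at the FRT site. Segregation can then give one daughter two mutant arms and the other two normal, GFP-bearing arms. Their descendants form a dark clone and a bright twin clone. Cells that do not recombine keep one of each arm.

Thus, two GFP copies mean two normal alleles, one copy means one, and no GFP means none.

Fluorescence becomes a poor guide when a driver separately produces a reporter and a silencing RNA, since their effects need not cover the same cells. That happens in the fly germarium, where c587-Gal4 RNAi against piwi or Yb depletes cap cells that the reporter misses. Such experiments need a map made by staining the target protein.

Here, the marker and the working allele are inherited on the same piece of DNA. There is no driver or hairpin to silence the gene in the comparison cells. The standard clone analysis therefore applies.

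1. Stain cell outlines and nuclei, and image them together with GFP.
2. Select egg chambers of one stage that contain multicellular dark clones.
3. Measure cell areas inside each clone and in green cells at a comparable position in the same chamber.
4. Calculate R = mean mutant cell area / mean green cell area. Taking the ratio within a chamber cancels size influences shared by both groups.
5. Calculate the same ratio for the usual control clones, made with an FRT arm that lacks the mutation.
6. Average within each female, and compare the mutant and control ratios across females.

If R is consistently lower for mutant clones, and the reduction follows the clone borders while adjacent green cells stay normal in size, conclude that follicle cells require the gene cell-autonomously. Score the genotypes directly from GFP.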